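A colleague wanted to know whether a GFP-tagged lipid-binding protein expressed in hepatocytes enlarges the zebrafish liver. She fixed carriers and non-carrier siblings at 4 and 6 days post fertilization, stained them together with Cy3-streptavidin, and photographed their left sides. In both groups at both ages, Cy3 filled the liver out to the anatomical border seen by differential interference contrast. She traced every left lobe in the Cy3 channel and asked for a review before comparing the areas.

Keep the Cy3 tracings and compare carriers with siblings at each age. Make sure that the outlines exclude gut and yolk, count each larva as one observation, and report the difference in projected left-lobe area with a confidence interval.

The question for a reviewer is whether the stain marks the same tissue in both groups. Streptavidin binds endogenous biotin, so its signal depends on the condition of the hepatocytes. Some transgenes, such as one overexpressing UHRF1, cause older livers to lose staining while sibling livers remain bright. A Cy3 outline then understates size in carriers alone. The remedy in that case is to trace carriers by their hepatocyte GFP and siblings by Cy3, after confirming that the labels agree at an age when carriers show both.

Her images rule that problem out. The stain reaches an independently visible organ border in both genotypes at every age being compared, so no liver tissue is missing from the outlines. Changing channels would correct nothing, and her analysis can proceed as planned.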